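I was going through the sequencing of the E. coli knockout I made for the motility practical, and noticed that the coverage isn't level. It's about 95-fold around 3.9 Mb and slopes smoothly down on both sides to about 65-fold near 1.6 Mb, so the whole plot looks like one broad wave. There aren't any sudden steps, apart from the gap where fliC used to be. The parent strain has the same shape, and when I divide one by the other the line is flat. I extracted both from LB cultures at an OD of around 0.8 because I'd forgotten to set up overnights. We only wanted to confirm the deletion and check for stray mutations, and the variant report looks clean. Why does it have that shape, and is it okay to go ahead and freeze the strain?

Yes, go ahead and freeze it. That wave is the normal signature of DNA from growing cells.

E. coli replicates in both directions from oriC, near 3.9 Mb, to the terminus region, near 1.6 Mb. At OD 0.8 in LB, most cells are partway through replication, so the culture holds more copies of genes near the origin. Your ratio of about 1.5 is reasonable for cells starting to slow down. An overnight culture would have looked flatter because most replication would have finished.

A large duplication or deletion would produce a step, and the flat knockout to parent ratio shows that you haven't introduced one beyond fliC. Even 65-fold is ample for calling variants.

For the practical, a few things are worth doing:

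- Freeze a culture grown from the sequenced clone in 15 to 20% glycerol at -80 °C, with a backup vial and the matching parent.
- Try both strains in 0.3% soft agar at 30 °C before the class. Some K-12 stocks swim poorly, and you want an obvious contrast.
- Save the coverage plot, which makes a nice demonstration of bidirectional replication for the students.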